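A malaria screener would naturally assume that more parasites left in liver cells means less killing. But I read that damaged parasites stay countable until cleared, and counts often climb again at doses that harm the host cells, possibly because disposal needs a healthy host. An effective compound can then be discarded.

Soil scientists likewise take less soil-derived carbon dioxide to mean less decay. After sugar is added, however, that gas can decline while ammonium production increases, possibly because microbes change fuel while still digesting soil matter for nitrogen. Both treatments seem to alter the link between an event and its evidence.

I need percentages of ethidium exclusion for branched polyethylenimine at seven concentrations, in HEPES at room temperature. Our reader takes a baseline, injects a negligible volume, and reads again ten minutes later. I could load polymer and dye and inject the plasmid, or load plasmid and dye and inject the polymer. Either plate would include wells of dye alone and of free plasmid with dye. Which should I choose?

My evidence also depends on a link that the treatment could alter. Polymer corresponds to drug or sugar, and dye emission to clearance or respiration. Those cases cannot give me a direction, but PNIPAm-graft-PEG-block-polylysine can quench ethidium by some 25% without DNA. If polyethylenimine does too, a sample level with dye alone could still contain accessible DNA, and I would overstate exclusion.

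Unlike the soil scientists, I can examine the interference simply by leaving out the target. I will take the first arrangement, because its baseline is a polymer-plus-dye blank at every concentration. Companion wells will receive buffer instead of plasmid, so that the blanks also match the ten-minute wait. Comparing these with dye alone should reveal any quenching. I will then report remaining fluorescence as 100 × (sample − companion)/(free plasmid − dye alone).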